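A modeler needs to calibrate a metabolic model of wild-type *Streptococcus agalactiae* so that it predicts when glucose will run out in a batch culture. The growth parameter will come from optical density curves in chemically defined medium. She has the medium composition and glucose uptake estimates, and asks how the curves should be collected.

Optical density sums all genotypes. Defined medium can favor mutants of the fatty acid repressor FabT. If they grow (1 + s) times as fast, their ratio to wild type after g wild-type doublings is R = R₀ × 2^(sg). One to three overnights can make R substantial, potentially inflating the fitted rate and predicting glucose exhaustion too early.

It follows that g must be minimized. Prepare cells in Todd Hewitt, wash twice, and introduce defined medium only when recording starts. Since g still rises during recording, sequence *fabT* from starting and final populations before calibrating.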